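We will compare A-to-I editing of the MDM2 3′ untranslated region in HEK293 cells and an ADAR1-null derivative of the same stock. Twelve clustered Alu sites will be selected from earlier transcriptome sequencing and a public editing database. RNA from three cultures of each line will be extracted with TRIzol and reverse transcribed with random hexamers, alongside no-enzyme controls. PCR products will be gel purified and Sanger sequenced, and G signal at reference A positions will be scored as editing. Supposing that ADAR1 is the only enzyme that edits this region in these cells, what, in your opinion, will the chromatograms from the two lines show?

I start from the chemistry: inosine pairs with C during reverse transcription, so an edited A appears as G in the sense read. Sanger sequencing averages over molecules, so partial editing gives overlapping A and G peaks. If I ended up with the wrong answer despite clean no-enzyme controls, I would look for G that came from something other than editing, or for editing I couldn't see.

A genomic A/G variant is one candidate, since editing databases contain some. It would give G in both lines, because they share a stock. But it would have to affect many of the twelve sites to spoil the comparison, and an occasional one is all I would expect. Sequencing the same region from genomic DNA would identify it.

I also wonder about amplifying other Alu copies, whose sequence differences could resemble editing and which gel purification might not remove. With primers in unique MDM2 flanking sequence, that is unlikely. It would also produce assorted mixed bases in both lines, unlike a selective loss of G in the null.

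Then there is sensitivity. Sanger traces struggle below roughly 5–10% editing, so weak sites may look unedited even in the parental cells. For the whole comparison to fail, all twelve would have to be that weak, which seems unlikely for a cluster chosen from earlier sequencing.

I therefore expect the parental HEK293 traces to show mixed A and G peaks at most or many of the selected sites, with proportions that vary between sites but agree across cultures. The ADAR1-null traces should show single A peaks at those positions, with G reduced to baseline noise. On reverse reads, the same result will appear as mixed T and C in the parental line and T alone in the null.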